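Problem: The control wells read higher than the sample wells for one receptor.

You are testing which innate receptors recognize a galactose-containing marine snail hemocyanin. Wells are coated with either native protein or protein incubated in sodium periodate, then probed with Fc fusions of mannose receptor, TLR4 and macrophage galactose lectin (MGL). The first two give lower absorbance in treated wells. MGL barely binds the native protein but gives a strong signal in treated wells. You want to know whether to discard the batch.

Likely cause: Keep the batch, because this pattern is expected for such a hemocyanin. Periodate modifies only part of a complex glycan. It needs vicinal diols, which 3-substituted galactose and GalNAc lack. Wrecking the outer residues can deprive some receptors of their ligands while possibly opening access to resistant inner ones for MGL. This explanation remains unproven, and other proteins or reaction conditions may give a different direction.

Action: Stop treating the oxidized wells as sugar-free, and work through these checks.

1. Establish whether the increase is selective. The decreases with your other Fc fusions already argue against indiscriminate capture by aldehydes. Add an oxidized glycoprotein that MGL does not recognize, which should stay negative.

2. Reduce residual aldehydes and assay again. On the oxidized hemocyanin itself, verify that EDTA and competing GalNAc each inhibit MGL.

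3. Run a periodate dose series beside native, mock-treated and PNGase F-treated samples. Judge each receptor individually. Expect the enzyme to lower mannose receptor and TLR4 binding while leaving MGL about where it started.

4. Where denaturation causes clumping, prepare the digest by dissociating the protein in 130 mM glycine, 2.5 mM EDTA, pH 8.6. Hold it at 60 °C for 15 minutes, let it cool, and incubate with enzyme at 37 °C for 24 hours. Add calcium back for the binding assay.

5. Include dissociated but undigested hemocyanin, since N-glycan loss can itself break up the oligomer. Oxidation tends instead to join subunits through Schiff bases.

6. Find out which sugars remain using a varied panel of labeled lectins on immobilized protein. Amine labeling and resolving gels can both fail with oxidized samples.

Interpretation: Record both treatments as incomplete, noting that PNGase F spares O-glycans and core α1-3-fucosylated N-glycans. Neither the rise after oxidation nor an unchanged signal after digestion demonstrates glycan-independent binding.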